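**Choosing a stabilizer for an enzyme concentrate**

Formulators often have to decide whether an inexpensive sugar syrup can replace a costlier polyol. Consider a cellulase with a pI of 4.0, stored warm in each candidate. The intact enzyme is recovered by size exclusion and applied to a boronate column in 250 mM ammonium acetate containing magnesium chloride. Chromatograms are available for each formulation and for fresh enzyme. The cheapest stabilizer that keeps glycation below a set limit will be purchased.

These chromatograms could disqualify an acceptable stabilizer, because salty loading buffers can make unglycated acidic protein bind. Before choosing, remove the magnesium and reduce ammonium acetate until fresh enzyme binds as little as repeatable operation allows. Start at 100 mM, pH 8.6, and expect full elution to require about 400 mM sorbitol. These values have narrow experimental support, so verify by intact mass spectrometry that glycated enzyme is retained and unglycated enzyme passes. Then judge each candidate by bound area divided by total protein area, with the fresh value alongside.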